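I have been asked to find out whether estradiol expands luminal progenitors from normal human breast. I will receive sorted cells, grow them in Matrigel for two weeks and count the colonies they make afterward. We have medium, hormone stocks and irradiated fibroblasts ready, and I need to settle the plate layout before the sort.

The usual move would be to put fibroblasts in the gels, since the colony assay needs them. But they can almost double progenitor frequency unaided. Against that raised control, estradiol might add only a tenth or so, when I could otherwise expect about twofold. I will grow the progenitors alone, crowded enough to maintain themselves.

First I need a colony assay on the input. Then I will set 50 µL of phenol red-free, growth factor-reduced Matrigel in each well of a 96-well plate and seed 50,000 cells. They get seven days in phenol red-free SF7 with 100 µg/mL bovine pituitary extract, then seven without extract under treatment. My arms are ethanol, 10 nM estradiol, estradiol with 500 nM fulvestrant, and fulvestrant alone. Feeding every two or three days seems sensible, though it is untested.

Afterward I will dissociate, count and assay every arm identically on feeders. Frequency is colonies over epithelial cells plated. To claim absolute expansion, I need final frequency times cells recovered, divided by the product of input frequency and cells seeded.

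What would worry me? Vehicle far above input would suggest background stimulation. Fulvestrant ought to erase the gain, and if it goes below vehicle I should check viability and consider estrogen left in the Matrigel.

I also want spare established gels. After 48 hours in phenol red-free medium with 5% charcoal-stripped serum, they get 24 hours of hormone or ethanol, and I measure PGR, GREB1, H19 and ESR1 together. I may sample treatment day seven as well. PGR normally goes up, but not in everyone's hands, so flat PGR and TFF1 alone will not make me abandon a culture.

The evidence is thin, labs disagree, and density may account for some of the feeder effect. I will check by repeating the arms with 200,000 feeders at the same epithelial density, and pilot survival if my cells arrive uncultured or scarce.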